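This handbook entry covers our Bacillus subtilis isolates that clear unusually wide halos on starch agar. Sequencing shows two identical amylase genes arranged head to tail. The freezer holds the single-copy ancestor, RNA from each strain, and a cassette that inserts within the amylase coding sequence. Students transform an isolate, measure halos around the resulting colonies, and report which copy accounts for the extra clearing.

1. Examine the junction and measure amylase transcript. An active gene reading into copy two without a terminator, or expression far above twofold, suggests unequal contributions.

2. Keep twelve colonies from separate transformations, because platemates may be siblings.

3. **Locate every cassette before interpreting halos.** Recovery can favor one copy so heavily that the responsible copy is never hit. Use a primer past the insertion site with either an upstream primer outside the repeats (copy one) or a junction-spanning primer (copy two). Look for the enlarged product, and check that both repeats persist. Internal primers alone cannot distinguish positions.

4. Compare both mutants if you have them. Otherwise, unchanged halos show only that the copy you hit is dispensable on these plates.

5. Redesign after one-sided recovery, since no colony count guarantees the other mutant. A position-specific homology arm is sensible but unproven.

6. Assay promoterless, native-promoter and junction-plus-promoter reporters, monitoring growth because burden distorts signals. A stronger junction reporter implicates copy two, although demonstrating necessity still takes its knockout.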